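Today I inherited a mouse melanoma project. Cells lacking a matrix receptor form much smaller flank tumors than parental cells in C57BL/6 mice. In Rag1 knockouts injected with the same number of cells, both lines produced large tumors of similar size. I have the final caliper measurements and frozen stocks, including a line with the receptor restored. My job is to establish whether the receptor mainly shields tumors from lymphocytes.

The cell number was chosen in immunocompetent mice and carried over unchanged. In a more permissive host, that many cells might let a line that engrafts badly establish anyway and catch up as large tumors slow down. Similar final volumes therefore fit both immune escape and a concealed engraftment defect. The direct evidence I know for this masking is slim and comes from bacteria, so I need to check it here.

First, I will pilot both lines in Rag1 knockouts at our present cell number and at one tenth of it, adding a lower level if the parent still takes easily. I will measure throughout growth and fix a comparison day before humane limits are reached.

Second, I will select a number at which parental tumors form reliably, are comfortably measurable and outgrow the receptor knockout. If no number separates the lines, I will state the range covered.

Third, I will confirm in about ten new mice per group, including the restored line. Every cell number goes in the report.

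Fourth, I will run both hosts at identical cell numbers. Each gap is mean log10 parental volume minus mean log10 knockout volume, and the line-by-host interaction at each number tests the immune contribution. Undetectable knockout tumors make a gap a lower bound. Comparing a small inoculum in one host with a large one in the other cannot quantify that contribution.

Fifth, I will examine injection sites in normal mice within the first few days, before adaptive responses develop. Later I will look for tumor-specific responses, though their absence is weaker evidence of failed establishment here than in an infection.

A gap in Rag1 knockouts would show a function beyond escaping B and T cells, without excluding that role. I will favor immune escape if the lines remain equivalent near the parent's engraftment threshold and diverge in normal mice as adaptive responses arise.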